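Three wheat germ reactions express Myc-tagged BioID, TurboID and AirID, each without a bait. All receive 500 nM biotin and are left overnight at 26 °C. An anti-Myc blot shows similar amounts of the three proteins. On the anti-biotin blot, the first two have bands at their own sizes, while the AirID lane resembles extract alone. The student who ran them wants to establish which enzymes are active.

Begin with what the antibody counts, which is biotin attached to protein. Before saturation, a rough model for any band is

signal − background ∝ activity × time × available acceptor.

Here, available acceptor means lysines that the activated biotin can reach on that protein. We can infer activity from signal only when this last factor is known to exceed zero.

For BioID and TurboID, the enzyme itself qualifies, so their bands demonstrate activity. Unfused AirID gives no detectable band even when active, as though its acceptor factor were near zero. Its blank lane therefore leaves activity undetermined. The physical cause is unsettled, and the evidence is too narrow to exclude traces, which more biotin or more sensitive detection might reveal.

The solution is to supply the missing factor. Incubate AirID with biotin, ATP and an AviTagged protein of distinguishable size. At that protein's position, calculate

net signal = signal with AirID − signal without enzyme.

A clearly positive value establishes catalysis. Fusing on a bait also introduces lysines, which plausibly explains why fusions can become labelled. To establish proximity labelling, measure a known partner's band against a free-AirID control.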